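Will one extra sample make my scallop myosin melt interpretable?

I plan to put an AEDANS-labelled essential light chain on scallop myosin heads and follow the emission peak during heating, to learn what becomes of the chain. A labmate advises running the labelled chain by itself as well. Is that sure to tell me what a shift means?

Yes for whether release could shift the peak blue, but no for what actually causes a shift. Without it, you might call a blue step burial and overlook release. In skeletal myosin, AEDANS-labelled LC1 emits about 5 nm bluer free than bound. Scallop may differ, so remove unreacted dye, compare your free chain with unheated heads under matched conditions, and then heat it alone. If it is never bluer, pursue burial or aggregation. Otherwise, leave both explanations open unless independently measured release matches the step's timing and size.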